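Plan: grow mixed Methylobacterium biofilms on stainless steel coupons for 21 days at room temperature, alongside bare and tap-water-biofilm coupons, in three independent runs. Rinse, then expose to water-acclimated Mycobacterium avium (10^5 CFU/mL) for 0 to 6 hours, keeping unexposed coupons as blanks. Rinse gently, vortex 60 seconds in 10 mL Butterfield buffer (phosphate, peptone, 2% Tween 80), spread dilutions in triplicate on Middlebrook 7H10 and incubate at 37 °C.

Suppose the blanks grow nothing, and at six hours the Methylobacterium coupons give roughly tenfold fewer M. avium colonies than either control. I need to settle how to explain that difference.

Let's follow what a cell must do to become a colony. It has to attach, survive the rinse, come off in the vortex and grow on the plate. The empty blanks tell us that the resident organisms aren't supplying colonies, so we need to ask whether a later step could imitate poor attachment.

Could Methylobacterium hold M. avium so tightly that we leave it on the steel? To explain the whole difference, recovery would have to be ten times worse than from both bare steel and tap-water biofilm. Even with perfect recovery from the controls, about 90% of the cells would have to stay behind. But we are vortexing for a minute in 2% Tween 80, which weakens the hydrophobic interactions that make mycobacteria stick and clump. The cells have had at most six hours to settle on the surface, and any that are firmly bound to biofilm can come away with it. A modest recovery difference is plausible, but a selective tenfold one is unlikely.

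Could Methylobacterium instead kill the cells, or suppress them on the plate? We would need 90% killing within six hours of a water-acclimated organism with an exceptionally resistant envelope, and nothing here suggests such activity. Any carried-over inhibitor is diluted into 10 mL and again on plating, and the blanks show that there is no competing growth on the agar. Nor can multiplication on the controls explain the gap, because M. avium will barely divide in six hours under these conditions.

So we should explain the result as reduced adherence: established Methylobacterium biofilms retain roughly tenfold fewer M. avium cells after six hours and a gentle rinse. The tap-water control shows that merely having a biofilm on the steel is insufficient. A less favourable surface for attachment is the likeliest explanation, although these counts don't identify the surface property responsible or establish long-term exclusion.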